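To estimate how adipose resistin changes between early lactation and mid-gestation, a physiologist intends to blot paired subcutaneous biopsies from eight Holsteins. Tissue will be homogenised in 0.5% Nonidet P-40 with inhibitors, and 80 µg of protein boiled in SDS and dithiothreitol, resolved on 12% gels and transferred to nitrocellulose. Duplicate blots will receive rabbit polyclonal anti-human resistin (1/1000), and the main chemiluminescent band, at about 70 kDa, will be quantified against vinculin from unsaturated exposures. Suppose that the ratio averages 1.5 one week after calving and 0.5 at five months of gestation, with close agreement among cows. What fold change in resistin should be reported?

The ratios differ threefold, but that describes resistin only if the band is resistin. The resistin monomer is about 12 kDa. It forms disulfide-linked oligomers, but boiling in SDS and dithiothreitol should dissociate them, leaving a band near the bottom of a 12% gel. A main band at 70 kDa is roughly six times too large.

Could an antibody against the human protein be detecting something else in cattle? Cross-species recognition is quite plausible in itself, but the size strongly suggests an unrelated protein here. Albumin, at about 66 kDa and abundant in biopsies, is one candidate. Agreement among cows and unsaturated exposures show that the band changes reproducibly, without identifying it.

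The physiologist should repeat the blots using a 15% or Tricine gel and a 0.2 µm membrane, confirm recognition of reduced recombinant bovine resistin, and quantify the band near 12 kDa.

No fold change in resistin should be reported from these data. They show only that an unidentified 70 kDa protein is threefold higher in early lactation.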